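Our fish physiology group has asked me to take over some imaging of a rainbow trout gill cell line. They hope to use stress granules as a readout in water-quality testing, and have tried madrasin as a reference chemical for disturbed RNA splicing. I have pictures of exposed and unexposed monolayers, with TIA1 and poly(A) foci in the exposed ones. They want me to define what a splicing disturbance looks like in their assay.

I can't define it as more foci. In human cells, madrasin foci contain these markers and G3BP1, but omit eIF3b, eIF4B and RPS6 and persist despite cycloheximide or ISRIB. I'll apply those five checks beside arsenite-induced granules before naming ours.

The signature I should look for is failure to make granules under stress, which resting monolayers cannot show. So I'll pretreat with isoginkgetin or solvent, finish with or without arsenite, and compare positive-cell fractions. Trout may differ, so I'll validate the antibodies and titrate arsenite, starting from 0.25 mM for 30 minutes.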